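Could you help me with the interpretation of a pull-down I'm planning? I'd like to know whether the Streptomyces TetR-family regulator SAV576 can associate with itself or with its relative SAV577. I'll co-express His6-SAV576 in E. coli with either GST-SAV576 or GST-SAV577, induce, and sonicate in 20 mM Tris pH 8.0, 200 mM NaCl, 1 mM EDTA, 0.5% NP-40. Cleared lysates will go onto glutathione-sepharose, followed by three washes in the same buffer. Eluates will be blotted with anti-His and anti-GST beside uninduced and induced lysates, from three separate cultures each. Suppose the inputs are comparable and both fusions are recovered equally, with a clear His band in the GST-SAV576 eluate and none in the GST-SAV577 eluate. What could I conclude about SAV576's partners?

Let's sketch what a GST pull-down relies on: soluble proteins that get a chance to meet, a complex that survives washing, and prey that doesn't stick to the support. TetR-family proteins are usually soluble, stable dimers. That stability could defeat an experiment mixing separately made proteins, because their subunits might never exchange. Here we co-express them, so partners are available as the dimers assemble. GST also dimerizes, which could favour pairing between fusion molecules, but our positive band shows that this does not exclude His6-SAV576.

Could overexpressed prey simply stick to GST or the beads? To explain the result, it would have to stick clearly in one sample and undetectably in another with the same tag, resin, prey input and bait recovery. The GST-SAV577 sample therefore already controls for this, and a GST-only lane would add little.

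We also assume that nothing else bridges the proteins, and these are DNA binders in a lysate without nuclease. However, sonicated E. coli DNA offers mainly nonspecific sites, and three washes in 200 mM NaCl should weaken such binding. General DNA tethering would probably give some signal with the related SAV577 too. Ordinary homodimerization is much the likelier explanation, although a repeat with ethidium bromide would test DNA dependence if we wanted to claim direct contact.

We can conclude that SAV576 associates with itself, consistent with the usual TetR homodimer, and shows no detectable association with SAV577 under these conditions. The blot does not establish stoichiometry or exclude a weak or transient interaction, or one that needs operator DNA or a ligand present in Streptomyces.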